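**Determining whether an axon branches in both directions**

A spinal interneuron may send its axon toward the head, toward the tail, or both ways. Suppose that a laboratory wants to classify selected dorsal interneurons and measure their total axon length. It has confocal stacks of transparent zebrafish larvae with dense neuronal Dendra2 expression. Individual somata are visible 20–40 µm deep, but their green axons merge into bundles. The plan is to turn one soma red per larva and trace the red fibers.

Both measurements assume that every red fiber belongs to one cell. Conversion at 405 nm undermines this assumption, since even a weak beam marks somata above and below the target. An ascending axon and a neighbor's descending axon can then pass for one branched axon, with an inflated length.

Primed conversion restricts the label by requiring blue and red light together. It works on an unmodified confocal as follows.

1. Fit an objective of about NA 1.30 and mount the target near 20 µm from the coverslip, preferably within 50 µm. These choices matter most. The converted layer is roughly 4–8 µm thick over that range, and lower NA thickens it considerably.
2. Using a power meter at the sample, set 473 nm to 2–4 µW and 635 nm to 1–2 mW, a ratio near 1:500. Near-infrared light may not confine conversion without additional optics.
3. Select the fastest scan, around 2 µs per pixel.
4. Place a 4–5 µm circle within the soma, at its central plane. Run both lasers simultaneously for several seconds to a minute, viewing the result at 559 nm between bouts.
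5. For more signal, extend the scan or repeat it half an hour later. A weak red source may require several minutes. Extra blue power causes bleaching. Establish in spare larvae the shortest exposure that is detectable on the system used for tracing.
6. Acquire a z-stack and examine it from the side. Exclude any larva with a second red soma.
7. Allow 2–4 hours for the neurites to fill, then image, classify and measure the axon continuous with the marked soma.

Step 6 is essential because the thickness estimates come from gels, and success rates in animals are unknown. Physiological effects are also untested, so assess cell health before relating branching to function.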